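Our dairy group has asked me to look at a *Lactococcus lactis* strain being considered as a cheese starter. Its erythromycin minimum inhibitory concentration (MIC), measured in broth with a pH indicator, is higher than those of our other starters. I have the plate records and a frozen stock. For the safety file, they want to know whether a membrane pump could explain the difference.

My first thought is to add reserpine at the familiar 20 µg/mL and see whether the MIC drops. But my indicator only reports acid. If reserpine slows the starter, I could write a pump into the safety file that isn't there.

*Mycoplasma hyopneumoniae* is my warning. Its growth suffers at 20 µg/mL, a dose used for its relatives, while a quarter of that can leave growth untouched and still expose macrolide shifts of several hundredfold. Those observations are limited and cannot set a dose for lactococci.

So I'll begin with erythromycin left out, comparing 0, 5, 10 and 20 µg/mL at constant DMSO. This organism grows fast, and I'll watch hourly because an overnight reading could hide a lag. I want the highest dose whose color timing and viable counts track the control, even if that means going below 5.

Then I'll run paired MICs, keeping inhibitor-only and solvent-only wells. If the untreated MIC is repeatedly at least four times the treated one, I'll write "consistent with efflux." Otherwise, I'll record that efflux remains possible but undemonstrated.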